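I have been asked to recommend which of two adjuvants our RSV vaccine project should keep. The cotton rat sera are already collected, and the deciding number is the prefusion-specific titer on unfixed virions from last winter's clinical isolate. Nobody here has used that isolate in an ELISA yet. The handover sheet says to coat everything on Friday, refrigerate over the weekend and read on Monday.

My recommendation depends on those wells still displaying prefusion F. Many isolates fare worse at 4 °C than at 20 °C, so that weekend could blur a real adjuvant difference while total F looks fine. A warm weekend would cost prefusion F too. I'll coat on Monday for one to two hours at 20 °C and continue immediately.

Evidence for bound virions is lacking, so I'll first check both temperatures over time, following background-corrected AM22/(AM22 + palivizumab) against baseline. I'll use the refrigerator only if this isolate holds up for the full duration.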